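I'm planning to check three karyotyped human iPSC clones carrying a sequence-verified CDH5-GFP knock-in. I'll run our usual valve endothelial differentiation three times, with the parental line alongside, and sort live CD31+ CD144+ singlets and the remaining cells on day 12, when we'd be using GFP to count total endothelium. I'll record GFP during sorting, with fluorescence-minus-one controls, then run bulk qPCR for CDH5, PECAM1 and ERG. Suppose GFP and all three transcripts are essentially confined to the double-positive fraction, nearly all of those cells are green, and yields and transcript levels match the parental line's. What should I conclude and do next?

That outcome would be hard to get from a faulty reporter. Leaky expression, or GFP lingering in cells that have undergone endothelial-to-mesenchymal transition, is a real risk in a valve differentiation, but either would put green cells in the remaining fraction. Silencing would leave double-positive cells dark. You would have seen neither. The parental line and fluorescence-minus-one controls account for autofluorescence and spillover, while the live singlet gate limits false signal from dead cells and doublets.

Agreement between GFP, CD144 and CDH5 mRNA is partly built in, since all three come from one gene, and PECAM1 likewise echoes the CD31 sort. ERG, however, played no part in the gating. Its near absence from the remaining cells argues against a sizeable endothelial population being missed because dissociation stripped its surface markers. Damage from the insertion also looks unlikely when three clones match the parental yields and transcript levels across three differentiations.

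Other kinds of endothelium would give the same profile, so these results would not establish valve identity, but a count of total endothelium does not depend on that. Newly emerging blood progenitors can also briefly share these markers. I would expect them to be a minor contribution in an established valve protocol, and they would affect conventional CD31 and CD144 counting equally. The reporter might track less well at other stages, but you are testing it on the day you intend to use it.

You could reasonably conclude that GFP faithfully identifies CD31+ CD144+ endothelium on day 12 of this protocol, with no detectable effect of the knock-in on endothelial yield. Run the validation as planned and, if it comes out this way, start using GFP for your day 12 counts.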